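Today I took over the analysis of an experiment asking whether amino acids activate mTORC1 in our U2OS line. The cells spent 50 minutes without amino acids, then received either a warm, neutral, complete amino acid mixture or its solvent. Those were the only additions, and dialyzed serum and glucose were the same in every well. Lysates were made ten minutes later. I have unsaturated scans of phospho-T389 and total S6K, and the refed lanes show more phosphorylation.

Can I call this an amino acid response? That depends on how the amino acids were raised. Had they been made to accumulate with cycloheximide, I would hesitate, because blocking translation also prevents replacement of short-lived proteins. The GATOR1 subunit NPRL2 can fall quickly under that treatment, at least when tagged and overexpressed, and losing this restraint could lift S6K phosphorylation without any help from nutrients.

These wells received only amino acids or solvent. No translation inhibitor was present, so that alternative explanation does not arise, and I have no reason to add an NPRL2 decay series. Matching the serum and glucose also takes care of two other inputs to the pathway.

I will do the ordinary analysis. For each lane I will subtract background and divide phospho-T389 by total S6K, then compare refed with mock-treated cells within each independent repeat. I will plot the individual values to show their spread. If the increase is consistent, I will write that amino acids activate mTORC1 in this line.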